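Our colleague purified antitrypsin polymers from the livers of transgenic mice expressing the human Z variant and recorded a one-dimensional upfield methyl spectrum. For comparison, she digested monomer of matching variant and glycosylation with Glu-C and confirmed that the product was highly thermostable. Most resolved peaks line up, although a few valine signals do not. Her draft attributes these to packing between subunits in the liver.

That attribution needs a different control. Glu-C removes four residues from the strand that inserts, which alone can displace methyls near the bottom of sheet A by up to 0.3 ppm. Thermostability cannot exclude this. She should cleave at P1–P1′ with chymotrypsin (1:1.5 enzyme to antitrypsin by moles, 37 °C, overnight), quench, and remove the abundant covalent complex by anion exchange. Mismatches that disappear against this product came from strand length. Evidence for liver material rests on few peaks, so she should overlay both references under identical conditions.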